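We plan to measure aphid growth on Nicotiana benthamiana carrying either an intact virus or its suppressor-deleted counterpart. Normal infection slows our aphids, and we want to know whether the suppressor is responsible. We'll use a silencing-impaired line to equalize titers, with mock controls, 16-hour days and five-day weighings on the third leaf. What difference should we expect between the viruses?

Your measurement lies far downstream of what you are changing, and more than one process feeds into it. In such cases a replacement process can hold the reading steady. Fly neurons expressing an added sodium channel can show normal axonal calcium signals while barely spiking, probably because slow depolarizations let calcium in instead.

For you, weight is that calcium signal, and either food avoidance or poisoning can lower it. You could see no difference even if the suppressor has a strong effect. In Arabidopsis, intact virus can deter feeding on normal plants yet appear toxic on silencing-deficient ones, where the deletion virus deters. For your species that is only a suspicion, and I can't predict which treatment will do what.

Because your host line might change the reason for poor growth, similar weights would neither validate it nor exonerate the gene. To settle this, run all three treatments in normal plants as well. Record electrical penetration graphs for 12 hours from about 15 adults per treatment. Move weighed nymphs to healthy wild-type plants and compare their growth with transferred mocks from the same genotype. Deterrence should show as reduced phloem ingestion with recovery, and toxicity as normal or increased ingestion without it. Leave other combinations unresolved, and base your attribution on which treatment reproduces intact infection of normal plants.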